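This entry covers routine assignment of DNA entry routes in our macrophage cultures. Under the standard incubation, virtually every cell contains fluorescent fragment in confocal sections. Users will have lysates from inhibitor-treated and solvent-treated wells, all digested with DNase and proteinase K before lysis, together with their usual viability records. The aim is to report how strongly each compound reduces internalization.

1. Note how common uptake is. When it is confined to rare cells, slight drug-induced leakage into the rest can overwhelm the pooled signal. Virtually all these macrophages participate, so that amplification is absent and routine viability checks suffice.
2. Quantify the fragment against a genomic reference by qPCR, because cell recovery varies between wells.
3. Divide by the solvent control and read the result as uptake remaining, since it reflects the whole culture.
4. Require repeatable decreases with independent compounds before assigning a route, because each has off-target effects.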